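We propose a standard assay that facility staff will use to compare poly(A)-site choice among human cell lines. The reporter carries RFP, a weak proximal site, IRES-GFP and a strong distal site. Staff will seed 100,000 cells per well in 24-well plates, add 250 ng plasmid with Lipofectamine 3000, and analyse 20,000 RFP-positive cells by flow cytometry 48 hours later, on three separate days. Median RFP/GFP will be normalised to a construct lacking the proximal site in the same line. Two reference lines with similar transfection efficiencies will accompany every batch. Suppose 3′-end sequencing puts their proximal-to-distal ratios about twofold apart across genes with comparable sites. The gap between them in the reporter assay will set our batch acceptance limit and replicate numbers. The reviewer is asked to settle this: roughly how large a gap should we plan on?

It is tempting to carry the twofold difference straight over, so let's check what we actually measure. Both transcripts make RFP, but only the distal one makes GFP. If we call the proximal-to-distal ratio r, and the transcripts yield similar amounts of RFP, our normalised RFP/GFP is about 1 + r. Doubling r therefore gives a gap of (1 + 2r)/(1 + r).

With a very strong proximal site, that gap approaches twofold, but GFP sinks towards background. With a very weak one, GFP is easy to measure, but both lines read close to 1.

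Which end are we at? The word weak can't tell us, since the proximal site is made first and has a head start. In practice, even a weak site in such a reporter can take four-fifths or more of the transcripts. With r at 4, our formula gives 1.8-fold, so the readout alone would preserve most of the difference.

That estimate still assumes that a transfected plasmid experiences the difference between the lines as their own genes do. We have not tested this, and no calculation would reveal the answer. It has been found experimentally that transient transfection can mask much of a real difference between lines, while the same construct integrated into the genome can recover it. The reason is unsettled, so we can't count on using less plasmid as a cure.

We should expect the proposed assay to give well under twofold, and perhaps no detectable gap. We should instead build three independent piggyBac pools per line for both reporter and control, with about two weeks of selection to clear free plasmid. Because this behaviour is established in only a few lines, we'll measure the integrated reference pair across three days and confirm that it agrees in direction with the sequencing. That measured gap and its variation will set the acceptance limit and replicate numbers.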